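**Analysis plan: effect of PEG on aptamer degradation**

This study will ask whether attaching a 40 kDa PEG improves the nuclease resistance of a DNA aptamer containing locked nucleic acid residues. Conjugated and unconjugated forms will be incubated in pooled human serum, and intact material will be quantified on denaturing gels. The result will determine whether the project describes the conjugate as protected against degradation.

Each band records what a particular serum's nucleases have left uncut, so it reflects the serum as well as the aptamer. For 2′-O-methyl/2′-fluoro RNA, half-lives range more than tenfold across human sera, and PEG does not assure protection. A comparable range is plausible for this DNA chemistry and will be checked.

**Samples.** The pool will be supplemented with at least three individual human sera under identical handling, without heat inactivation. Both forms will be incubated in duplicate at 37 °C and sampled at 0, 15, 60, 240 and 1,440 minutes. Each form will have a reference of similar chemistry and the same PEG status, used to recognize harsh sera and not to define success.

**Estimates.** Full-length signal will be divided by its starting value and used to estimate half-lives. Survival above half at the last sample will be entered as a lower bound. Within each serum, protection will be calculated as conjugated half-life divided by unconjugated half-life. Two lower bounds yield no ratio.

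**Decision.** Severalfold differences between sera will prompt, as an initial response, retention of the panel with separate reporting. Agreement will permit routine use of the pool. The conjugate will be called protected only in those sera where it measurably outlasts the unconjugated form.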